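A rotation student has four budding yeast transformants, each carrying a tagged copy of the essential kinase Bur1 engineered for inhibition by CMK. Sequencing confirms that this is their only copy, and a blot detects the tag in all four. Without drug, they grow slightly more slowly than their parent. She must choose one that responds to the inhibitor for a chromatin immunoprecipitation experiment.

She should spot dilute cells on agar containing 10 µM CMK.

**Why use plates when liquid growth curves are faster?**

In liquid, inhibition begins fading within roughly one cell cycle, so a responsive transformant may keep growing. Agar can hold it back for days, possibly by supplying few cells with ample drug.

**How does she identify a good transformant?**

She spots density-matched, threefold dilutions of all five strains on YPD with CMK and YPD with 0.1% DMSO, reaching isolated colonies. After two to three days at 30°C, a good transformant grows on DMSO but barely, if at all, on CMK. The parent must grow equally on both. Each strain's DMSO spots are its baseline, because the transformants are already slow.

**When should she crosslink her cultures?**

She should aim for about 15 minutes after adding 20 µM CMK, or try dosing every 20–30 minutes for longer exposures, treating the parent likewise. Because findings differ among laboratories, she should first verify inhibition by blotting Rpb1 linker phosphorylation at 0, 15, 60 and 90 minutes.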